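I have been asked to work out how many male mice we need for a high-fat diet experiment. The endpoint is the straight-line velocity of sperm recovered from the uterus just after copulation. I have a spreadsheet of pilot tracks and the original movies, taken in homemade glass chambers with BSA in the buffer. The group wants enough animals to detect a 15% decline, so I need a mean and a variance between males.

Before trusting either number, I need to watch the movies for heads pinned in place while tails thrash. BSA is usually adequate for epididymal cells, but most fresh ejaculated sperm cling to glass anyway. With a fraction f anchored throughout, mean velocity is about (1 − f) times the free value, so f = 0.5 would halve it. Variation in sticking would also contaminate my variance. Simply deleting those tracks could leave an atypical minority.

I will therefore request a new pilot on a surface we have verified. We can start by dipping warm, clean slides and coverslips in molten 0.5–1% aqueous agarose, draining and drying them. We will mount them coated sides inward, about 100 µm apart, then wet them with 37°C medium and drain them.

One fresh ejaculate, shared between treated and untreated chambers, will show whether this works. I want at most about a tenth of motile cells attached, even briefly, with beating undiminished. Only then will I estimate sample size, using unattached tracks filmed at a fixed, early time and noting each male's attached fraction.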